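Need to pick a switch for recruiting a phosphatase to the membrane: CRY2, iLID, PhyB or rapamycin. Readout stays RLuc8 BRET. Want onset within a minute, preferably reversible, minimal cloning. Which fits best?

iLID fits best. It recruits within seconds, reverses in about a minute or two in darkness, needs no added cofactor and uses small tags. Take an existing iLID-CAAX plasmid and fuse SspB to your phosphatase's catalytic domain, removing any native targeting sequence. Choose an anchor without Venus or another tag that could act as a BRET acceptor.

I'd start with SspB micro, because the tighter nano version recruits more in the dark, which matters with an active enzyme. Transfect about three times as much anchor as phosphatase plasmid. Try one-second pulses of narrow-band 490 nm light at roughly 1 to 5 mW/cm² every 10 to 15 seconds, and collect BRET between pulses with the detector protected. Check first that your instrument can alternate that quickly, since recruitment fades while you move a plate from lamp to reader.

Avoid light near 440 nm, which can dim RLuc8 with coelenterazine-h and falsely raise the ratio for up to about two minutes, too long to wait out with iLID. iLID absorbs less at 490 nm, so find the lowest dose that recruits, and check that it leaves the ratio flat in sensor-only cells with substrate.

The other catch is that RLuc8 emission overlaps iLID's absorption. Activation is mostly a concern when the two are close, as with a membrane-anchored sensor, so keep donor expression modest. Put mCherry on the phosphatase so you can confirm recruitment and check whether coelenterazine alone causes it. Also run a catalytically dead version through the same light protocol, and handle the cells under red light.

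Rapamycin with FKBP and FRB is the better choice if you can't illuminate between reads, the pulses disturb the sensor or the luciferase activates iLID. Around 100 nM to 1 µM usually recruits within a minute, with no optical interference. It is effectively irreversible and inhibits mTOR, so use the rapalog AP21967 with the matching FRB mutant if that affects your pathway.

PhyB is worth the effort if you need both rapid reversal and spectral separation, since it switches on with 650 nm light and off with 750 nm in seconds. However, it needs phycocyanobilin and more expression tuning. CRY2 shares iLID's spectral overlap, clusters and takes around ten minutes to reverse, so I'd only pick it if one pulse outside the reader must last through a short measurement.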